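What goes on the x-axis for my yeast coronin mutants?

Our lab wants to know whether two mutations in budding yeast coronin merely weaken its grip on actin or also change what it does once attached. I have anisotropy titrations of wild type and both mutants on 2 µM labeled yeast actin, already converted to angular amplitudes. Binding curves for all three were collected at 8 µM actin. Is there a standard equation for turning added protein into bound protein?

There is, but it assumes that constants fitted at 8 µM actin hold at 2 µM, and they may not. A mutant that binds less than calculated would seem defective after attachment, confusing the very possibilities you want to separate. Even the quadratic equation, which properly handles depletion, makes that assumption.

Get the axis experimentally instead.

1. Pellet each protein with 2 µM labeled yeast actin, copying the spectroscopy's buffer, temperature and any stabilizer. Quadruple the volume to keep enough material for the gel. Include both mutants, because agreement for wild type cannot vouch for them.
2. At concentrations spanning each titration, determine v as bound coronin per actin protomer.
3. Plot amplitude against v. A mutation that only weakens binding should leave the points on the wild-type curve, whereas a different initial slope indicates a different effect per molecule.

Nobody can promise that your constants will fail, as this has been little tested, but a twofold error is plausible. Drawing the calculated occupancies over the new measurements will tell you for each protein.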